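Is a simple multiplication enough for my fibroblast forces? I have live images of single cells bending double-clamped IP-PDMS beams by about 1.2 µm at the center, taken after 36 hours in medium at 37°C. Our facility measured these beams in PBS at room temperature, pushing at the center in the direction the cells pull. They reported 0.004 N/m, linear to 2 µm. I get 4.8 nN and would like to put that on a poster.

Check first that the calibration was done in liquid, and yours was. Trouble comes from using an air value, since wetting can leave thin IP-PDMS beams with around a sixth of their dry stiffness. Your PBS measurement already captures that drop. Warming and up to two days in medium should change little, although the evidence covers just one design, and a repeat curve in warm medium would confirm it for yours.

Go ahead with F = kδ, without any correction from theory: 4 nN/µm × 1.2 µm = 4.8 nN.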